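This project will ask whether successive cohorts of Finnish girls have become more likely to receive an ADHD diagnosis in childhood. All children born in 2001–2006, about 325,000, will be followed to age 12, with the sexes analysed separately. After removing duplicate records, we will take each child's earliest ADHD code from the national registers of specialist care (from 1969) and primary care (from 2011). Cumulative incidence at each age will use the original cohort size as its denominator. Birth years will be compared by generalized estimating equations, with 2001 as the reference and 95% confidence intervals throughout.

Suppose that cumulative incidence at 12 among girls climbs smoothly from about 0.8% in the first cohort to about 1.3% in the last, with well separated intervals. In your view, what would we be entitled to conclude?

I start with the size of the change. With roughly 26,500 girls per birth year, the figures imply about 210 diagnoses in the first cohort and 345 in the last, a rise of around 60%.

My main concern is that the cohorts were not observed identically. Primary care records begin at about age 10 for girls born in 2001, but at about age 5 for those born in 2006. Each cohort gains a year of coverage, so even an artefact could climb smoothly. How much would it have to hide? If the true figure were 1.3% throughout, nearly 40% of diagnosed girls in the first cohort would have to be missing. They would need to have been diagnosed in primary care, never coded in specialist care, and never coded again between 2011 and age 12.

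That seems unlikely to me. Childhood ADHD assessment in those years usually involved specialist services, girls tend to be diagnosed relatively late, and continuing care generates repeat codes. Patchy early primary care recording could inflate the rise somewhat, but I would mostly expect the gap to delay a girl's first recorded code. That distorts comparisons at age 7 or 8 much more than the total at 12.

I also wonder about the fixed denominator, since children who die or emigrate remain in it. However, those losses are a few percent at most and similar across cohorts, so they cannot produce a 60% difference.

I think we could conclude that later cohorts of Finnish girls were more likely to receive an ADHD diagnosis by age 12, by about 0.5 percentage points, or roughly 1.6-fold. I would repeat the analysis using specialist records alone to gauge the contribution of primary care, expecting the rise to persist. The result would not show that ADHD itself became more common, because better recognition and referral could produce the same trend.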